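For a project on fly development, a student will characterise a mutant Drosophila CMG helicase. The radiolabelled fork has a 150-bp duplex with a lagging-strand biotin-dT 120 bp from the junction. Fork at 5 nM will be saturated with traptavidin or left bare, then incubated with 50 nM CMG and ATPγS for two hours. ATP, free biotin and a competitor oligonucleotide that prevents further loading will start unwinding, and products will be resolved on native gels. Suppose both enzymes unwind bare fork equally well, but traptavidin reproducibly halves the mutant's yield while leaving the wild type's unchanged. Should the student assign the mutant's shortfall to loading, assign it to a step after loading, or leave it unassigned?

The yield depends on the fraction of forks loaded and the fraction of loaded helicases that finish. Traptavidin is present during both stages, so order of addition alone cannot separate them. The assignment depends on where it can physically act.

During the incubation, CMG threads onto the single-stranded 3′ arm at the junction. Traptavidin sits 120 bp away, about 40 nm along a fairly stiff duplex and well beyond the footprint of the helicase. It cannot plausibly cover the loading site. Saturation disfavours bridging of forks by the tetramer, and any general sequestration of DNA should also affect the wild type. A mutant-specific interaction with free traptavidin is conceivable, but nothing stated suggests one.

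The two-hour wait could allow some movement through slow ATPγS hydrolysis. However, any helicase that travelled far enough to meet the obstacle would already have loaded, so this would not alter the assignment. Tenfold excess enzyme and long incubation could conceal an intrinsic difference in loading rate, but that difference would apply to bare and blocked forks alike and would not explain a loss specific to traptavidin.

Once ATP is added, the competitor prevents fresh loading, so the wild type cannot compensate through repeated attempts from solution. Free biotin captures any released traptavidin and prevents rebinding. Loaded helicases then travel along the leading-strand template and meet the adduct on the excluded strand with 30 bp remaining, enough to keep the strands paired if the enzyme stops. Stalling or dissociation there leaves the fork in the substrate band. Traptavidin shifts band positions, but does so identically for both enzymes, and equal yields on bare fork argue against a general motor defect.

The shortfall should be assigned to a step after loading, most plausibly passage of the lagging-strand obstacle. This assignment can be made with good confidence from the experiment as designed, although the yields do not distinguish stalling from dissociation at the block.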